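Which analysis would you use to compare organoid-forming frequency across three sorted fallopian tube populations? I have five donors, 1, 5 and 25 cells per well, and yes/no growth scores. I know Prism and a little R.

I'd use limiting dilution analysis with a single-hit Poisson model, treating donor as the biological replicate. The easiest route is ELDA, available as a free web tool or as elda() in the R package statmod. For each donor and population, enter cells per well, wells tested and wells positive to get a frequency with a 95% confidence interval.

Take the logs of those 15 frequencies into Prism and run a repeated measures one-way ANOVA, matched by donor, with Tukey's comparisons. Plot them on a log axis with each donor's points joined, and report fold differences with confidence intervals. Avoid pooling donors in ELDA, which ignores their variation and overstates your certainty.

If a population has no positive wells in some donors, or all wells positive, those estimates are only bounds. In that case, use lme4 on the counts: glmer(cbind(positive, negative) ~ population + offset(log(cells)) + (1|donor) + (1|donor:population), family = binomial(link = "cloglog"), data = d). Then get pairwise comparisons with emmeans. If a population never grows in any donor, simply report its upper confidence limit.

Do look at ELDA's test of the single-hit assumption. A slope well above one suggests that cells help each other grow, in which case the single-cell wells give your cleanest comparison, provided enough are positive.

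Report the result as the frequency of visible organoid formation. If one population makes much smaller organoids, some of its clones may have been scored as negative. Before claiming it has fewer progenitors, check by replating individual wells from each population, including empty-looking ones, in a colony assay.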